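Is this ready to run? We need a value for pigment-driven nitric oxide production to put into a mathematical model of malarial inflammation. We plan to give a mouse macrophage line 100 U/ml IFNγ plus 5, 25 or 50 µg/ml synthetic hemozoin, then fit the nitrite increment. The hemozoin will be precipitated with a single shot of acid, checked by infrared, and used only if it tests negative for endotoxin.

Best answer: People will ask about endotoxin, but your acceptance test already covers that.

The weak point is treating activity per microgram as a constant of a substance when the substance is a particle. That figure can shift with particle size, probably through exposed area, and size shifts with the method of manufacture.

A single shot of acid favors aggregated nanocrystals, which infrared won't reveal. At your top dose, expect them to give about three times the IFNγ-only level, versus twice for parasite-sized synthetic crystals. Since you're fitting the increment, your value there would be about double what the larger crystals give, and the simulations would inherit it.

Make crystals of the right size instead of correcting by surface area, which would greatly overcorrect. Add propionic acid dropwise to well-stirred hemin over 20 minutes, reaching about pH 4, and hold without stirring for 18 hours at 70°C. Check each batch for uniform 0.8–1.0 µm crystals by scanning electron microscopy. Even then, the lower value isn't necessarily closer to nature, because lipid-bearing natural pigment can stimulate more than acid-precipitated hemozoin. Run the two together in your cells at equal heme doses before fixing the parameter.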